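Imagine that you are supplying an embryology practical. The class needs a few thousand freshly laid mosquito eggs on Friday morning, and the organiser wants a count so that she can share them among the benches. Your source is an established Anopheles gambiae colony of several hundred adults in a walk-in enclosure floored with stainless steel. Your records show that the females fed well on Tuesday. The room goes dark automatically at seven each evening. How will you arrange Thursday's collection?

The thing to remember is to leave a dim lamp shining on the egg dish all night. Your instinct will be to give a night-laying insect perfect darkness, and in a little bench cage that works. In this enclosure, it often puts eggs on the floor. We think the steel looks like water while the dish is hard to find. You would come up short on Friday and wrongly suspect that the colony had mated badly.

So let's walk through Thursday, which falls in the right window of two to three days after feeding. Soak a sponge, put it in a Petri dish about 16 cm wide, and lay filter paper over it. You don't need open water. Before dusk, set it beside the place where the females rest, such as a pile of damp clay bricks, ideally where you can reach it from the door. One dish will do.

Now position your lamp. Pick one that runs cool, turn it down until it only just picks out the dish, and keep the beam off the steel as far as you can. Let the room lights go off as usual, but check that the timer won't take your lamp with them.

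On Friday, lift out the dish, switch off the lamp and look over the floor. Hold back about 200 eggs and check hatching three days later. An established colony can reach roughly 85 to 90 percent.

This practice comes from one strain background in one facility, and no ideal colour or brightness is known. To tune it, alternate settings over several collections, including no lamp. Count eggs in marked floor patches that you cleaned beforehand, and scale up to the full floor. Divide dish eggs by the total of dish and floor eggs, and settle on the weakest light that keeps that fraction high.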